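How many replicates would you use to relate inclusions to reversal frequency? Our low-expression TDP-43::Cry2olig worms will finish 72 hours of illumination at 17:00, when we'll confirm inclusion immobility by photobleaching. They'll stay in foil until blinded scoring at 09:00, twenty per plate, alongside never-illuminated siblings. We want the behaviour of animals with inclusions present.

The fusion alone impairs movement, but your never-illuminated siblings cover that.

My concern is that a brief test is underwriting sixteen hours of stability. Until enough time passes, slow change and no change give the same reading. Peptide staining in a tied sea slug nerve can look untouched after a day, yet fade on one side by the third. Your bleaching test could similarly miss gradual clearance, so extra replicates might only measure recovering worms more precisely.

These inclusions can stay immobile for six dark hours but dissolve around twelve, leaving mainly nuclear fluorescence. Labs' findings conflict, so check separate cohorts at 0, 1, 6, 12, 16 and 24 hours. For now, end illumination at 09:00, score by 15:00, and image siblings to confirm inclusions. Run three independent inductions that way, and use their scatter to choose the final number.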